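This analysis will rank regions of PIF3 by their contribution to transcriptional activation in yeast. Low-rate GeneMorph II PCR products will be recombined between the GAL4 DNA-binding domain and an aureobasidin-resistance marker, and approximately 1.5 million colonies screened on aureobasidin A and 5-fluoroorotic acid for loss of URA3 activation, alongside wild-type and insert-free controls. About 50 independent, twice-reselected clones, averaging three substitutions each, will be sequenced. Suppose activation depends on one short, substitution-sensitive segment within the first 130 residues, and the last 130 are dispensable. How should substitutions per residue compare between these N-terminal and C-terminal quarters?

Let's follow a yeast cell that has just repaired its plasmid. If its fusion activates URA3, it makes the enzyme that turns 5-fluoroorotic acid into a poison. If its insert has a stop codon or frameshift, it fails to make the downstream resistance protein, and aureobasidin stops it. To keep growing, it generally needs a full-length fusion that activates poorly. We are therefore mainly collecting missense changes, and truncations shouldn't pile up across the gene.

Could a cell get through just because Ura3 hasn't accumulated yet? It might manage a division or two, but a colony takes days, and we reselect twice. That delay should contribute very little to our final clones.

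We should also ask whether PCR hotspots could create or erase the cluster. The enzyme blend has some sequence preferences, but it is designed for a fairly balanced spectrum, and each quarter averages over about 390 bases. We would need a roughly threefold bias across a whole quarter to rival selection, which is unlikely. Independent clones also keep one early PCR error from dominating.

Now we can count. Fifty clones with three substitutions each give us about 150. Each clone needs roughly one damaging change in the sensitive segment, accounting for 50. The other 100 are passengers that the cell tolerates, spread over approximately 520 residues, or about 25 per quarter. The N-terminal quarter thus gets about 75, while the dispensable C-terminal quarter still gets about 25.

So we expect roughly 0.6 substitutions per residue in the N-terminal quarter against 0.2 in the C-terminal quarter, a difference of about threefold. Sampling could readily make that twofold or fourfold. The excess should form a sharp peak over the short activating segment, with the C-terminal changes marking the passenger background, and the ranking should correctly put the N-terminal quarter first.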